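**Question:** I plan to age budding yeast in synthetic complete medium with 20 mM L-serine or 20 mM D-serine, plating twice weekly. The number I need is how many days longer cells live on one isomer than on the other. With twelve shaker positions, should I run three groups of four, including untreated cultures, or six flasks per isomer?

**Best answer:** Many would worry about osmolarity, but your equal concentrations match it at the outset.

More interesting is that your reference gets a substantial supplement. An active reference conceals whatever effect it shares with the treatment. Engineered malaria parasites, for example, can have defective transport even before a protein is depleted, making that protein seem dispensable. D-serine can likewise extend yeast lifespan at 10–30 mM, so using it as a baseline understates L-serine's total benefit.

That error requires the reference to stand in for untreated cells, though, and you want only the difference between isomers. Subtract untreated lifespan from both, and that difference stays exactly the same.

Use six flasks per isomer, and report L minus D in mean lifespan, with its confidence interval, as the stereospecific advantage at 20 mM.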